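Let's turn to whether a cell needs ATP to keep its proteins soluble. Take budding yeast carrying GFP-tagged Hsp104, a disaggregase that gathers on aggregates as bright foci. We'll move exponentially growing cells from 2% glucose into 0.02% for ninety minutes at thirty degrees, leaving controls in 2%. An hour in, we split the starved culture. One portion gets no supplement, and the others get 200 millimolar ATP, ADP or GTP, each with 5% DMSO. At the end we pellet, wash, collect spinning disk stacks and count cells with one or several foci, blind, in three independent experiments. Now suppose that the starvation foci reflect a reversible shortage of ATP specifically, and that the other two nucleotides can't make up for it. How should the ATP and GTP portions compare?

The comparison depends on what each addition does besides its intended job. DMSO is there to increase permeability, but it can also perturb protein folding. At 5% for thirty minutes it is well below denaturing concentrations and is tolerated by yeast. Both portions receive it, so it would have to clear nearly all foci, or induce them almost everywhere, to hide a difference. Neither is likely, although a smaller effect could colour comparisons with the unsupplemented portion.

The nucleotides also bring counterions, bind magnesium and, unless neutralised, acidify the medium. At 200 millimolar the osmotic load is substantial and could sustain some foci. However, ATP and GTP in the same salt form and at the same pH impose nearly identical burdens, so this is more likely to limit rescue than to change the ranking. Their charge also hinders entry, but an internal concentration of roughly 1% of that outside would already be physiological for ATP, making useful delivery with DMSO plausible.

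The remaining steps are shared. The GFP tag leaves Hsp104 able to mark and process aggregates, while brief pelleting, contact with glass and imaging offer no evident way to favour one nucleotide. Washing in the same low-glucose medium avoids refeeding the cells.

Under the stated supposition, the ATP portion should therefore contain fewer cells with foci, and fewer with several, moving towards the 2% glucose control without necessarily reaching it. The GTP portion should remain high, broadly like the ADP and unsupplemented starved portions.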